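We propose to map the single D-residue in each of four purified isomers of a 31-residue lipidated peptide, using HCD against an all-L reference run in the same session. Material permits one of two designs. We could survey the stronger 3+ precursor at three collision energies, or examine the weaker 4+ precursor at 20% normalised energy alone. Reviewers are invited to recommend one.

Review: Day-to-day drift is no concern, as the reference shares the session.

The first design looks more thorough, but it varies one setting while fixing another on signal strength alone. If the fixed choice removes the distinction being sought, the survey may only yield several good-looking sets of uninformative data.

Charge is that choice here. In this peptide, 3+ produces ample fragments without exposing the site, and there is no basis for expecting an energy survey to recover it. The applicants risk exhausting all four isomers without an assignment.

I recommend the second design, on empirical grounds, since the charge dependence is unexplained. From 4+, collect about twenty spectra per sample and normalise to total matched intensity. The strongest significant gain over the reference among doubly charged y ions places the D-residue about one or two bonds before that cleavage. The proposal should promise windows of about three residues, and only for sites between roughly 11 and 21.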